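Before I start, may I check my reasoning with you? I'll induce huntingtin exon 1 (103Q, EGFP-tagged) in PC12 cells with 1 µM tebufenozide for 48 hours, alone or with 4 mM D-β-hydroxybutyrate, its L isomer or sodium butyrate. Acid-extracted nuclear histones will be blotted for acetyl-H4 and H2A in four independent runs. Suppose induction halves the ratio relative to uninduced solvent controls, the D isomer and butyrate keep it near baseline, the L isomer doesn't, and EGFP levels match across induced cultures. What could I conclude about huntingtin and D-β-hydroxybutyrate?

Acid extraction was developed on animal nuclei and relies on histones being abundant, basic and acid-soluble. PC12 nuclei meet those conditions. Huntingtin aggregates are unlikely to trap enough acetyl-H4 to halve a bulk ratio, and H2A corrects for differences in histone recovery. The usual deacetylase inhibitor should be present during harvesting of every sample.

The induction system relies on the inducer being nearly inert in the host. Tebufenozide acts on an insect ecdysone receptor that mammalian cells lack unless it is supplied. To explain this result, 1 µM tebufenozide, or the burden of expressing one small fusion protein, would have to remove half the H4 acetylation signal across the genome. That is a large effect with no evident route, whereas expanded huntingtin can interfere with acetyltransferases such as CBP. The huntingtin fragment is much the likelier cause, although an induced 25Q line would be needed to demonstrate dependence on repeat length.

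A more substantial limit concerns the rescue. Butyrate inhibits histone deacetylases, and millimolar β-hydroxybutyrate may raise acetylation independently of huntingtin. A normal ratio could therefore reflect two opposing effects. This leaves the preservation of acetylation intact as a finding, but leaves its mechanism open. Treating uninduced cultures with each compound would help distinguish the possibilities.

The supported conclusion is that inducing 103Q huntingtin exon 1 lowers bulk H4 acetylation in these cells, and that 4 mM D-β-hydroxybutyrate prevents the fall. Matched EGFP argues against reduced transgene expression, while the inactive L isomer indicates stereoselectivity and argues against a salt or osmotic effect. The resemblance to butyrate does not establish direct deacetylase inhibition, since metabolism of the D isomer to acetyl-CoA could also contribute, and protection against cell death would need its own measurement.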